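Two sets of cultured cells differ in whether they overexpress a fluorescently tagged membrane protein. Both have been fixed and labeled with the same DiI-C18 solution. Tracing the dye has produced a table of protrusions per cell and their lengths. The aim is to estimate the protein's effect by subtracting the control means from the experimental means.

Simple subtraction could understate the effect. A protrusion is recorded only if it survives fixation and carries visible label, so recorded count equals true count times surviving fraction times detected fraction.

DiI can fill induced tubules poorly, lowering detection and apparent length mainly in one group. Therefore, trace the protein's tag against an identically tagged, non-tubulating membrane control, or combine red tags with the better-filling NBD-C6-sphingomyelin. Dye evidence is limited, so verify staining against the tag.

Relabeling cannot restore survival. Compare both groups' tag-channel counts and lengths before and after fixation, measuring live if either drops.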